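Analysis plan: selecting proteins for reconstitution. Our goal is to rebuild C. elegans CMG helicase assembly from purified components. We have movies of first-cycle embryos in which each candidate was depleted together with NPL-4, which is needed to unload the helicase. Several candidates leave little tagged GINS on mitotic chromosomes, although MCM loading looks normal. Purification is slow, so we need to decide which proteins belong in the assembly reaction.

We will reclassify the hits before purifying any, because depleting an activator such as SLD-2 also leaves little mitotic CMG. Each depletion will be repeated without npl-4 RNAi, filming GINS and histone in the female pronucleus from the end of meiosis II. Either defect prolongs condensation, exposing bound protein. Among delayed embryos, absent chromosomal GINS will indicate failed assembly, provided licensing and nuclear GINS are normal. Those candidates will be purified first. Candidates whose depletion leaves GINS persisting, with CDC-45 confirmed alongside it, will be reserved for activation assays.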